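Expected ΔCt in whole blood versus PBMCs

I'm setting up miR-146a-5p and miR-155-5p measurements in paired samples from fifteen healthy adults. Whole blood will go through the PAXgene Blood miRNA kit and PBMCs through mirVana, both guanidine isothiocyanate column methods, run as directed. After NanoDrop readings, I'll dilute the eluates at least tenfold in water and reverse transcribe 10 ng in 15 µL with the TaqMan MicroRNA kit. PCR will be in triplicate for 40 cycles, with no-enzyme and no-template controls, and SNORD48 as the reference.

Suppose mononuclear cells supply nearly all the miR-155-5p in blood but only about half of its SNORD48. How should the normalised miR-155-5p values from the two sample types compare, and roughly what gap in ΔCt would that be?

Start with both RNAs in the collection tube. Suppose the mononuclear cells hold M units of miR-155-5p and S units of SNORD48, giving a PBMC ratio of M/S. Whole blood retains essentially the same M but contains 2S, because the other cells, mainly granulocytes, are kept. Its ratio is therefore half as large. Red cell RNA takes up part of the 10 ng input and raises both Ct values, but that shared dilution cancels on normalisation.

At extraction, the roughly 22-nucleotide microRNA and the longer SNORD48 could be lost unequally on the columns. One kit would have to favour one over the other by about twofold, relative to the second kit, to erase the gap. Both are designed to retain small RNAs, so a modest offset is more likely, although it limits how exactly the prediction will be met.

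Guanidine could follow the RNA into the eluate and inhibit the enzymes. However, washed columns generally leave low millimolar amounts at most, enough to depress A260/A230 but little else. Tenfold dilution, followed by roughly threefold dilution into reverse transcription and further dilution into PCR, puts this well below the tens of millimolar usually needed for inhibition. It would also have to affect the two assays unequally to shift ΔCt, so it is not a credible explanation for a whole cycle.

Normalised miR-155-5p should be about half as high in whole blood as in paired PBMCs. With ΔCt defined as Ct(miR-155-5p) minus Ct(SNORD48), and amplification near 100% efficiency, whole blood should have a ΔCt about one cycle higher. That gap reflects the extra reference RNA from other cells, with no change in mononuclear miR-155-5p expression.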